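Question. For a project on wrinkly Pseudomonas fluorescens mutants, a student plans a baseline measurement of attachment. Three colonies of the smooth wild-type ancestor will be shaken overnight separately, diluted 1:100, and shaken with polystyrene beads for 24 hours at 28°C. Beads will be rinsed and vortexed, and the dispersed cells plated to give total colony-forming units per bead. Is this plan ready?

Model answer. Two growth steps precede the count, so one should ask whether the starting type could be displaced. Over so few generations, the main risk comes from a costly trait that variants can shed. A wspF mutant has one in its excess matrix, which is probably why 20–40% of its colonies can be smooth after this same procedure.

This student, though, is growing the ancestor. It has no matrix overproduction for a suppressor to relieve, and no wrinkly phenotype to lose. The plan can go ahead unchanged. Count the colonies, correct for dilution and for the share of the recovery volume plated, and report the total per bead for each of the three cultures.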